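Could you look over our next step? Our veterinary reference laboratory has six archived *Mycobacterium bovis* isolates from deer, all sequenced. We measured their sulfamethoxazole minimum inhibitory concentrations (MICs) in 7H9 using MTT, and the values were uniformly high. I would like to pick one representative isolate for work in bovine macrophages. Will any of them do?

Repeat the MICs with and without vitamin B12 before choosing, and check each genome for a truncated metH.

In *M. tuberculosis* strains such as CDC1551, a damaged MetH leaves MetE as the only methionine synthase. B12 switches MetE off, stranding folate in its methylated form and making sulfonamides much stronger. Your broth contains no B12, whereas macrophages seem to offer it, so matching MICs could conceal very different isolates.

Give every isolate, plus MetH-intact H37Rv, three twofold series covering about 0.03–64 µg/mL. Leave one unsupplemented, add 1 µM cyanocobalamin to another, and add both cyanocobalamin and 1 mM L-methionine to the third. Keep the plates dark, titrate B12 to a stable MIC, and read only series whose drug-free wells grow.

Then calculate MIC without B12 divided by MIC with B12. An isolate with a large ratio cannot represent those without one. If methionine leaves it sensitized, starvation alone is an unlikely explanation.

I am extrapolating from a few tuberculosis strains, so confirm each genotype's response by colony counts in serum-fed macrophages.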